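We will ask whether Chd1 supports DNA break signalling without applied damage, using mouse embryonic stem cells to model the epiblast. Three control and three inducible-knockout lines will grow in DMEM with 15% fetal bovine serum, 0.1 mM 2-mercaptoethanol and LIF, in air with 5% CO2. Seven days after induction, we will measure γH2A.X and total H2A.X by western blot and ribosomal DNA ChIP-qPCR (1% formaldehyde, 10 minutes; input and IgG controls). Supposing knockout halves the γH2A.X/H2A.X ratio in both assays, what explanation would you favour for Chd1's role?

Your cells spend most of their short cycle replicating DNA while transcribing heavily, especially at ribosomal DNA. Forks meet polymerases and topoisomerases cut and reseal, so there is plenty to prompt H2A.X phosphorylation without applied damage.

They also experience more oxygen than an epiblast does, which made me consider whether culture creates the signal. To mislead you, culture damage would have to supply at least half of the control signal and account for its Chd1 dependence. That seems unlikely in healthy, regularly fed cells with serum and mercaptoethanol supporting their antioxidant defences. Rapid replication and intense transcription are also features of the epiblast itself. Provided you lyse or fix promptly, the cells should still be in that state when measured.

The more substantial question is how a cell changes over seven days without Chd1. It probably makes less ribosomal RNA and grows more slowly, so it might have fewer breaks to signal. If the signal scales with those activities, they would need to fall by roughly half to explain your result. Modest slowing in cells that remain undifferentiated in LIF would probably not halve the bulk signal, although reduced transcription could contribute appreciably at ribosomal DNA. Nascent RNA labelling and EdU incorporation would show how much.

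I would provisionally favour Chd1 helping cells signal endogenous breaks in heavily transcribed chromatin, by organising nucleosomes so that kinases such as ATM can establish or maintain γH2A.X. Your normalisation argues against simple loss of H2A.X, and the western suggests that the effect extends beyond ribosomal DNA. Half the γH2A.X need not mean half the damage, since poorly signalled breaks may accumulate. Direct end labelling at ribosomal DNA would distinguish the explanations: unchanged or increased breaks would support defective signalling, whereas a matching fall would point to reduced break formation.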